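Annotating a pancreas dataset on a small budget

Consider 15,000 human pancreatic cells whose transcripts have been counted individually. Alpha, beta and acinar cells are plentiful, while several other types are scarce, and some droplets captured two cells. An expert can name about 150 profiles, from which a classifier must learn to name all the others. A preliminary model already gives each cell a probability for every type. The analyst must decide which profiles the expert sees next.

Treat cleaning and selection as separate tasks. First remove doublets. Then compute each unlabeled cell's entropy from its type probabilities, H = −Σ p log₂ p, have the ten highest labeled, retrain, and repeat. Reject any remaining artifacts individually.

Aiming at moderate uncertainty, around the 75th percentile, seems a convenient way to dodge doublets. On filtered data, however, it typically trains a poorer classifier than random sampling, whereas the highest-entropy cells train a better one. This ordering is not established for heavily contaminated data or unreliable labels.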